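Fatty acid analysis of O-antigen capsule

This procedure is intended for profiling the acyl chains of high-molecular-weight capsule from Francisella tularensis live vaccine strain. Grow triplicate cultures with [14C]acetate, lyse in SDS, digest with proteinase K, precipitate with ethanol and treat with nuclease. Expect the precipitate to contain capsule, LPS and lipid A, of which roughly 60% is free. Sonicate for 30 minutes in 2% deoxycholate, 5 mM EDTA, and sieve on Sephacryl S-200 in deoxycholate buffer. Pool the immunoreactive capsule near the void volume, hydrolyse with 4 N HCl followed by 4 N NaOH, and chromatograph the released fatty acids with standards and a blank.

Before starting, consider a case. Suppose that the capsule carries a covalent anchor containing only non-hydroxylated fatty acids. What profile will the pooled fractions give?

The readout responds to radiolabelled fatty acids released by hydrolysis, whatever they were attached to. Acid followed by base releases both amide- and ester-linked chains, so attribution to capsule rests on the purification. Francisella lipid A carries roughly three hydroxylated chains, 3-OH C18:0 and 3-OH C16:0, for each non-hydroxylated one. If the capsule had no anchor, the pool would give only weak counts, with any lipid A carryover showing that signature.

Free lipid A is the obvious contaminant. It is abundant, and a very large polysaccharide carries few acyl chains for its mass, so modest carryover could rival the anchor. However, reaching the void volume requires it to remain aggregated or bound to capsule. EDTA removes cation bridges, sonication in 2% deoxycholate disperses the aggregates, and deoxycholate in the column prevents them from reforming. The resulting mixed micelles are small and elute well inside the S-200 range, as do residual phospholipids. Substantial carryover is therefore unlikely.

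Intact LPS deserves separate thought, because its lipid A is covalently attached to O-antigen. Once dispersed, most LPS is also much smaller than capsule and elutes later. Only the longest chains should approach the void, so they should contribute a minor tail unless the pool is cut broadly. An LPS-specific immunoblot and a gel autoradiograph of the fractions would show where to cut. Contaminating hydroxy acids would rise towards the LPS peak, whereas anchor chains would track the capsule.

The pooled fractions should therefore give predominantly non-hydroxylated fatty acids, with 3-OH C18:0 and 3-OH C16:0 absent or minor. That profile would be clearly distinguishable from the hydroxy-rich pattern of the later LPS and free lipid A fractions.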